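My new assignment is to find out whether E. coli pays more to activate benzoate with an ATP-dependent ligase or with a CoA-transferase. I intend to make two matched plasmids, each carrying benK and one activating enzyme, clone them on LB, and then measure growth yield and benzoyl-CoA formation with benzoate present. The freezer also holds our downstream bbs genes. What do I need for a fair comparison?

A rushed comparison could credit one route with a low energy cost when its plasmid simply carries a dead gene. In E. coli on rich medium without added benzoate, BenK combined with either activating enzyme gives no correct clones, although the genes clone individually. Any colony I rescued from those assemblies would be suspect. With benzoyl-CoA-consuming enzymes encoded alongside, both combinations can be cloned and stay functional.

Why should that be? The likely explanation is that promoter leak and trace benzoate trap the cell's CoA as benzoyl-CoA, and a consumer releases it. It is also possible that the added DNA just alters expression or assembly of the operon. My choice of construct is the same under either explanation, so I can proceed without settling it.

First, I will inspect all the maps, intermediates included, for benK sharing a plasmid with an activating enzyme and no consumer. Omitting inducer and benzoate does not excuse such a design.

Second, I will put Geobacter metallireducens bbsABCD, which encodes a thiolase and a dehydrogenase, into both plasmids from the outset. Backbone, promoter and gene order will match, leaving the activating enzyme as the variable.

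Third, I will sequence the whole inserts and assay thioester formation for each route, because a toxic construct selects for inactivating mutations.

Fourth, I will test uptake by asking whether added benzoate slows each strain more than its transporter-free counterpart. For scale, cells with BenK alone grow roughly three times more slowly in LB with 10 mM benzoate, while cells without it are barely affected. That figure is a guide for BenK alone, and I will judge my strains against their own controls.

Only then will I measure yields. I will frame the project as ligase versus transferase in a shared bbsABCD background and draw both plasmids that way.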